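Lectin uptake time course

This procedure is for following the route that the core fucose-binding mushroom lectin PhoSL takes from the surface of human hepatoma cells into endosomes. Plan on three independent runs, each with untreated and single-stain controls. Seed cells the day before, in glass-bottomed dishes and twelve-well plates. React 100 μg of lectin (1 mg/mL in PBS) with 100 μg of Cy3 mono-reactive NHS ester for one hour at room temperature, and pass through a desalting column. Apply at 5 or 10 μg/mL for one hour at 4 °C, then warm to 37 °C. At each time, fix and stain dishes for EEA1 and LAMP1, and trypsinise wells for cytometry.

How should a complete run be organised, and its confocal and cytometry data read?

Cy3 that moves from the cell outline into EEA1-positive puncta and then LAMP1-positive compartments indicates passage through early endosomes to late endosomes and lysosomes. Wash away unbound lectin in the cold, then sample both doses at 0, 10, 30, 60, 120 and 240 minutes after warming. Set background and bleed-through with the controls, keep acquisition settings fixed, and average per-cell colocalisation within each of the three runs. Trypsin removes much of the surface lectin, so read the rise in median fluorescence above time zero as uptake.

Could the dye block sugar binding and give a false route? It would have to carry lectin into cells by some other means. However, this water-soluble dye has little affinity for membranes, desalting removes free dye, and any conjugate unable to bind is washed off before warming. Blocked sites would therefore mainly cost brightness. The molecules being followed are those that still bind, and the time course can be read as the route PhoSL takes.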